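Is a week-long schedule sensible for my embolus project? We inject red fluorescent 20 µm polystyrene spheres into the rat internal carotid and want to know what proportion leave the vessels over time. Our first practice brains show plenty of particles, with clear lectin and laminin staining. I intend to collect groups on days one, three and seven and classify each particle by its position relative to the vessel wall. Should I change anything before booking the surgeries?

Sampling over days becomes a problem when rats receive small fibrin clots, which can be undetectable within 24 hours and have to be caught in the first few hours. Your particles are polystyrene, so they will not degrade and will still be there to score. Book the surgeries as planned. At each time, divide the number in each position (in the lumen, outside it but within laminin, or beyond laminin) by the total found. Keep the day-seven group, since most spheres are likely to remain inside vessels through day three.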